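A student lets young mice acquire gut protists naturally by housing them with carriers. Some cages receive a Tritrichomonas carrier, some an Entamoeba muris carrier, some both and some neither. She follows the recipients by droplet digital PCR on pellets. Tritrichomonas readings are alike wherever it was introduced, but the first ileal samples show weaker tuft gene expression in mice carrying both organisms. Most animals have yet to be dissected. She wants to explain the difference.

**Question 1. Do her precise pellet counts show that the groups carry equal loads?**

No. Digital PCR counts what is in the sample, and pellets may underrepresent protists living in mucus. The cecal population can decline while shedding looks constant. Because ileal tuft transcripts track cecal burden, she must measure that before proposing immune suppression or altered metabolism. Ileal contents give inconsistent amplification, and cecal succinate can stay elevated when the response drops, so neither settles the matter.

**Question 2. How should she process the remaining animals?**

She should take cecal contents, pellets and distal ileum from every mouse, including uncolonized and singly colonized controls. For DNA, she bead-beats about 150 mg of contents or pellets, heats for five minutes at 95°C and bead-beats again. She then measures each protist's ribosomal DNA. Digital PCR needs no standard curve, but a qPCR cross-check uses purified amplicon diluted from 10⁷ copies, where copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × base pairs). She reports copies, as life stages differ in genome content.

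Next she graphs Pou2f3 and Sucnr1 against cecal and pellet values separately, and fits expression against cecal burden, group and sex, allowing for shared cages. One common line supports a burden explanation, whereas separation at similar burdens suggests something additional.

**Question 3. What further checks are needed, and what may she conclude?**

She should stain entire distal intestinal rolls for DCLK1 and assess each sex separately, because females may respond mostly in cell counts and males in gut length. Giving other mice 100 mM succinate water for four weeks, with and without Entamoeba, tests responsiveness, though such a strong stimulus may hide partial inhibition.

If the cecal data agree, she can say the weaker response was associated with lower burden. The evidence behind this approach is narrow and correlational, so her own plots matter. They cannot exclude suppression, microbiota changes or less ileal succinate, and a genus-level assay also counts pseudocysts and nonsecreting species.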